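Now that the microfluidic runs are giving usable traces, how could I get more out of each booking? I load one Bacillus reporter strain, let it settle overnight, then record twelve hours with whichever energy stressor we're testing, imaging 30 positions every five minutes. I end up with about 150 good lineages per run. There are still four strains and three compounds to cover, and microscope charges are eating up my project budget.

The biggest gain is to run several strains in each booking. Four strains against three compounds is twelve runs at present, but only three per replicate if the strains share a chip. I'd make the changes in this order.

1. Load each strain into its own lane, if your chip has independent ones, and use a separate syringe for each on a multichannel pump, since splitters give uneven flow. With only one lane, you can mix strains carrying distinguishable constitutive colours, although that may mean some cloning.
2. Stop paying for the overnight settling, if it happens on the microscope. Run the chip in an ordinary incubator, then move it with the pump and allow about an hour for thermal equilibration. Three or four hours of settling may be enough if elongation rates have levelled off.
3. Image more positions. You currently allow ten seconds each, and three to five is often achievable with hardware autofocus, a short stage path and few filter changes. Time a full loop and leave about 20% spare.
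4. Raise the yield per field, since five good lineages is low for most mother machines. Load a more concentrated culture, spin cells into the channels if the chip allows it, and choose well-filled fields just before recording. A 60x objective covers nearly three times the area of a 100x.
5. Truncate your existing traces to six or eight hours and see whether the conclusions change. Decide this for each compound, since a σB response to CCCP is fast and transient, while one to mycophenolic acid builds over hours and may need the full recording. Also try dropping alternate fluorescence frames. If ten-minute sampling captures the response, use it, but keep phase at five minutes for tracking.

With 80 positions at your present yield, you'd get about 100 lineages per strain, and three replicates of everything would take nine bookings instead of 36. Spend the savings on independent days before extra cells, and rotate strains between lanes. Choose doses in a plate reader beforehand, and use a fresh chip for each compound, because PDMS retains hydrophobic drugs.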